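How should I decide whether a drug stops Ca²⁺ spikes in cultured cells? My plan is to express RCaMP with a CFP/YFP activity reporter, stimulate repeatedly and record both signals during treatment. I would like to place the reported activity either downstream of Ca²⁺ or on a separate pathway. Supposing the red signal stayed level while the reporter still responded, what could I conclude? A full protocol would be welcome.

An RCaMP trace arises when Ca²⁺ binds enough of the indicator to change its fluorescence visibly. A level trace can therefore mean either that spikes are absent or that RCaMP is missing them. The latter happens in KCl-pulsed MIN6 cells given 20 μM H89, probably because the remaining spikes are too small for its affinity. Trusting the red channel there could lead you to call a response Ca²⁺-independent while Ca²⁺ is still spiking.

1. If that is your system, plan on adding the high-affinity indicator YC-Nano50 from the outset. For another drug or cell type, compare identical pulses with and without treatment, and add it if the trace flattens. If RCaMP spikes at every pulse and occurrence is all you need, RCaMP is sufficient.

2. Co-express YC-Nano50 and RCaMP in parallel cells. Leave out the activity reporter, because its CFP and YFP would overlap with those of YC-Nano50.

3. Stimulate these cells and the reporter cells on one schedule, both with and without drug. Repeatedly adding and washing out 15 mM KCl is one option.

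4. In treated dishes, apply the drug before the first pulse and restore it after every washout.

5. Include exchanges of buffer alone to see how much the handling moves the signal.

6. Confirm that both indicators follow the pulses without the drug.

7. Score the spikes from YC-Nano50, since your conclusion rests on this trace. Accept rises that are locked to a pulse, reversible and larger than the buffer-only changes.

If only YC-Nano50 responds during treatment, report that spikes persist in parallel cells, without estimating their size or claiming a Ca²⁺-independent pathway. If neither responds, make sure YC-Nano50 is not already saturated at rest, for example by seeing whether ionomycin with Ca²⁺ can raise its ratio. If it cannot rise, leave that recording unscored. If it can, report no detectable spikes.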